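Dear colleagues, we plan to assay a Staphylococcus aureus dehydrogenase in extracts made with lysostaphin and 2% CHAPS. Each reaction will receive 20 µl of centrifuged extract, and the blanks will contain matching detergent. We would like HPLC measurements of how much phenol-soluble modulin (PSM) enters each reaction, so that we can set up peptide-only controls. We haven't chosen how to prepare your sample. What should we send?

Thank you for the details. Detergent background would be most people's first concern, but your matched blanks account for it.

I did stop at the centrifugation, because measuring a remainder misleads when the claim concerns the whole. A retina that loses its rim in dissection, for instance, gives too low a cell count for the eye. Similarly, a cleared CHAPS lysate yields less PSM than a wash of intact cells, possibly because released proteins or lipids drag peptide down, so it cannot give the cell-associated total.

You, however, want to know what enters the reaction, and that is the cleared extract itself. Any peptide left in the pellet is equally absent from your assay. Lyse and spin as usual, and send an aliquot of the same supernatant. We will measure its PSM concentration, spiking a portion with known peptide to correct for any loss to proteins or lipids during our own workup, and you can multiply the result by your 20 µl.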